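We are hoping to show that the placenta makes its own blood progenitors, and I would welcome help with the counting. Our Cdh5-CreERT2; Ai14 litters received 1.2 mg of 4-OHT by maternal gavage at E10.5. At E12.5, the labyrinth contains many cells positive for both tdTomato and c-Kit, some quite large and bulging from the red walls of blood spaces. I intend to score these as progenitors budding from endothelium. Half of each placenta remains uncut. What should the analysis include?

Your large cells may well be sinusoidal trophoblast giant cells facing maternal blood. They express c-Kit strongly, and this driver labels them, probably through trophoblast Cdh5 expression. Neither double positivity nor a red wall establishes what you want to count.

First, draw the expected anatomy. Starting in maternal blood, you cross labeled giant cells, labeled syncytiotrophoblast I, unlabeled syncytiotrophoblast II, and then largely labeled fetal endothelium. Invasive trophoblast around decidual vessels is red too. Paternal inheritance of Cre changes none of this, because trophoblast belongs to the conceptus.

Second, cut the remaining tissue and examine tdTomato with MCT1 for layer I and MCT4 for layer II. Use confocal imaging to separate them, and put Endomucin or CD34 on neighboring sections. Assign signal on the maternal side of the MCT4 band to layer I or large-nucleated giant cells. Checking only MCT4 would make trophoblast look negative.

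Third, recount with the red channel hidden. Accept only cells with c-Kit and nuclear RUNX that lie inside fetal vessels. Then reveal tdTomato and divide the red accepted cells by all accepted cells. Expect roughly seven in ten. Calculate the equivalent fraction for other cell types, using length or area for syncytia.

Fourth, reconsider the claim of local origin. Your pulse also labels aortic endothelium, whose progeny can travel to the placenta. Hoxa13-Cre provides a comparison, since it marks allantoic derivatives, including nearly all placental endothelium, yet hardly any placental progenitors. An E7.5 pulse will not give you cleaner labeling: it marks few progenitors or labyrinth endothelial cells, but most fetal macrophages and parietal giant cells, plus some junctional zone trophoblast.

Finally, treat this map as provisional. The evidence is slim and the extent of trophoblast labeling is unmeasured, so repeat the stains for any new dose, stage, reporter or Cdh5 driver. If you move on to knockouts, test deletion directly, including in trophoblast, because Ai14 may recombine when your target does not.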